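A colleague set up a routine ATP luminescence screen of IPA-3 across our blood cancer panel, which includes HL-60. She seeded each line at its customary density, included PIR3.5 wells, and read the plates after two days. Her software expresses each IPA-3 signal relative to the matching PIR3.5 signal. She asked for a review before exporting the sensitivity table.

Normalize to vehicle instead, then inspect PIR3.5 line by line. It can be much deadlier than IPA-3, notably in HL-60, making the inhibitor look protective. Repeat both compounds at 5, 10 and 20 μM at one density. Wherever PIR3.5 kills, drop the ratio and test mechanism with an unrelated PAK inhibitor and depletion, because a failed control leaves that question open. Before comparing sensitivities, estimate uptake by cytometry of unstained cells at one hour (excitation 405 nm, emission 450 nm), dividing the mean fluorescence gain over untreated cells by diameter cubed.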